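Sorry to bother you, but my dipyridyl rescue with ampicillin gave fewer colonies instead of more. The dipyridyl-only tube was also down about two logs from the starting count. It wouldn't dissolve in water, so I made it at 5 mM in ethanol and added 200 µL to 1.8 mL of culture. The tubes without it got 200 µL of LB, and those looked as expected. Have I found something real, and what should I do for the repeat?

This is most likely ethanol toxicity. Your addition gave 10% ethanol, enough to kill stressed cells, and the LB controls didn't match it. Your final 0.5 mM dipyridyl should only slow growth.

1. Make a 100 mM stock in ethanol (15.6 mg/mL) and add 10 µL per 2 mL, giving the same dose with 0.5% ethanol.
2. Run untreated, dipyridyl, ampicillin and combined tubes, all at 0.5% ethanol, adding dipyridyl 10 to 15 minutes before ampicillin.
3. Include one tube with 10% ethanol alone. A similar drop would confirm the cause.
4. If dipyridyl alone still kills, try 0.1 and 0.25 mM.

Follow growth in the dipyridyl-only tube too, because ampicillin kills slow-growing cells poorly, which can look like rescue from radicals.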